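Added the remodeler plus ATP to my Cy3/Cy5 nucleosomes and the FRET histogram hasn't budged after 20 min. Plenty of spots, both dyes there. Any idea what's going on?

My first guess is that the remodeler isn't turning over, either because of the reaction mix or because the enzyme is inactive or lost to the tubing and surface. ATP binds magnesium, and EDTA carried over from nucleosome buffer takes more. Try 1 mM fresh, neutralized ATP with 3 to 5 mM magnesium chloride, about 50 mM KCl and 0.1 mg/mL BSA. Use a new enzyme aliquot at 20 to 100 nM and keep it in the chamber. If you use glucose oxidase, check the pH after 20 minutes, since it acidifies the buffer. PCA/PCD or pyranose oxidase drifts less.

The quickest way to narrow this down is to run the same labeled nucleosomes in a tube, at about 10 to 20 nM, with and without ATP. Take samples at 0, 5 and 30 minutes, stop them with EDTA and excess plasmid DNA, and scan them on a 5% native gel. Put some of the product on a slide too.

If the gel shows no shift, suspect the enzyme or substrate. An ATPase assay with and without nucleosomes will show whether the prep is alive. ISWI and Chd1 remodelers generally need flanking DNA to slide onto, so an end-positioned nucleosome with 60 to 80 bp on one side is a good test. Centered ones may show little net movement.

If the gel shifts but the product's FRET doesn't, your dyes aren't reporting the movement. Check the starting peak, because a low value leaves little room to fall and may mean the nucleosomes have unwrapped. The usual fallback is Cy5 on H2A and Cy3 on the short DNA end, which starts high and drops with sliding.

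If both change, the trouble is in the chamber. Repeat the tube reaction in imaging buffer, and if that works, use fresh PEG slides and put the biotin on the long linker's far end. Meanwhile, you can get kinetics by immobilizing quenched time points.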